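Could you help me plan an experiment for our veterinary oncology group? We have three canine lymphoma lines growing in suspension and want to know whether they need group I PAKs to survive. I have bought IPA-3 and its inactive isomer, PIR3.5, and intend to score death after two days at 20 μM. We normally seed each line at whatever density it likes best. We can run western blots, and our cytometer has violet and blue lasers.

The usual design counts PIR3.5 death as background and credits the remainder to PAK. That assumes the isomers have the same side effects, yet PIR3.5 can be much the more toxic. In human HL-60 cells, expect your dose of it to kill most of the culture while IPA-3 kills roughly a third. The evidence is narrow and the cause unknown, so test your dog lines directly.

1. **Validate PIR3.5 in every line.** This matters most. Choose one seeding density, then run vehicle and both compounds at 5, 10 and 20 μM for 48 hours. Passing in one line does not clear another.

2. **Decide line by line.** PIR3.5 death near vehicle argues against shared redox toxicity, although it does not prove specificity. If PIR3.5 kills substantially, report that without subtracting it or declaring IPA-3 off-target, and rely on step 5.

3. **Measure exposure.** Sparse cultures can accumulate more IPA-3 per cell, and a seemingly resistant line may just accumulate less. After one hour of treatment, read unstained cells with 405 nm excitation and 450 nm emission. Relative concentration is (treated mean fluorescence − untreated mean fluorescence) / cell diameter³. For viability, use propidium iodide, which stays out of this channel.

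4. **Confirm inhibition at two hours.** Total PAK falls later as cells die. Blot phospho-PAK2 Ser141, phospho-cofilin Ser3 and both total proteins, using antibodies that recognize the canine forms. Do not rely on phospho-stathmin Ser16. Check that dephosphorylation and death occur over similar doses. Half-maximal effects in human leukemic cells typically need from 5 to over 20 μM, but yours may differ.

5. **Suppress PAK independently.** Use an unrelated inhibitor and genetic depletion. Judge depletion by the remaining phospho-PAK, since most activity can persist after most of the protein is gone.

Matching dose responses are only indirect support. Call a line PAK-dependent when independent, comparable suppression reproduces the death.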